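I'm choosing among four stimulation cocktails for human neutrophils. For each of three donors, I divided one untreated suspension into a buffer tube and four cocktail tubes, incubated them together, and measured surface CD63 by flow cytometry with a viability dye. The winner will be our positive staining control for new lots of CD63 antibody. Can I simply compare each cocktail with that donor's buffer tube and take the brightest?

Yes, that comparison answers your question. CD63 needs backing from a cargo assay when it stands in for granule release, because inhibiting different pathways can affect surface staining and secretion unequally. You are choosing a positive control for an antibody, so surface CD63 is itself the quantity you need, whichever vesicles supply it.

The shared buffer tube is also appropriate. Separate baselines matter when a pretreatment or deletion could change the resting cells, whereas all your tubes began as the same untreated suspension.

Gate on live, single neutrophils and record median CD63 fluorescence and percent positive, keeping instrument settings constant. Within each donor, subtract the buffer median from each cocktail's median, then average those differences across donors. Choose the cocktail that gives a large, consistent shift with good viability and little overlap with resting cells. If two are indistinguishable, take the easier one to prepare.

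When a new antibody lot arrives, stain aliquots of the same stimulated preparation with the old and new lots side by side.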